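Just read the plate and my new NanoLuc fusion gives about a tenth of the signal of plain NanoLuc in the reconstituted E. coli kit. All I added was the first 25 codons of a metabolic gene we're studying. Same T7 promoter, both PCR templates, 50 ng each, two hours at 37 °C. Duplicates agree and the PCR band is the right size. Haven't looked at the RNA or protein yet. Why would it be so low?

My best bet is poorer initiation, because the added codons can fold with the ribosome-binding site. In order of likelihood:

1. The start region is occluded. Check predicted folding and make the first ten or so codons synonymously AT-rich.
2. The extension slows elongation or impairs NanoLuc. Recode rare codons, add EF-P for consecutive prolines, or try a flexible linker if it's hydrophobic.
3. The template is faulty. Sequence it, since a gel won't reveal a frameshift or promoter error.

Rerun both constructs, comparing RNA on a denaturing gel and protein by labelling. Less RNA suggests transcription or decay, equal RNA with less protein suggests translation, and equal protein means a dimmer enzyme. If you're studying those codons' regulation, the drop may be your result.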